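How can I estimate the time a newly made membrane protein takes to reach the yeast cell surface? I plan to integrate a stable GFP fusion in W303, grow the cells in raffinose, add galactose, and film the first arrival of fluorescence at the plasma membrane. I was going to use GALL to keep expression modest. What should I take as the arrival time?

Use the first sustained rise above each cell's starting surface signal, remembering that this includes induction and GFP maturation. That requires an almost empty starting membrane, so change your promoter. In raffinose, GALL leaks more than full-length GAL1, despite being about 50-fold weaker once induced, and old protein could mask new arrivals. A glucose control would miss this. Check the baseline with your stable fusion in raffinose, subtracting reporter-free autofluorescence. Use single-copy GAL1, maintain the strain on glucose until the raffinose preculture, and try a short pulse if expression proves excessive.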